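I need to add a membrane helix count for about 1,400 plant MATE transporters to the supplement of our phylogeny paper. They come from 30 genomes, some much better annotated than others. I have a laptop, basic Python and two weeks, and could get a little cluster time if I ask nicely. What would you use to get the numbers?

I'd start with DeepTMHMM, which handles signal peptides as well as helices and should finish this within a day or two. Submit batches of a few hundred through the BioLib Python client, then count the TMhelix entries per protein in the GFF3 output. You should only need the cluster if the hosted queue or usage limits get in the way.

Even a highly rated predictor can miss the same helix throughout a family. This varies between datasets and may not affect MATEs, so first try DeepTMHMM, TOPCONS and Phobius on 20 sequences covering your major clades, including characterized Arabidopsis MATEs. Use whichever best matches curated or structural helix positions.

Spend the spare time on gene models, which will probably cause more odd counts than biology does. Keep one isoform per gene, matching the one in your tree, and strip stop symbols. Most plant MATEs have 12 helices, two Pfam MatE domains (PF01554) and roughly 450 to 600 residues. Flag anything under 400 or over 650 residues, or missing part of a domain, and check it in your alignment.

Run complete sequences with counts other than 12 through the other predictors, and inspect AlphaFold models where the methods disagree. TMbed is a good alternative if you want everything local and can borrow a GPU.

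In the supplement, give the ID, species, length, predicted count and a quality flag, with the software version in the legend. Leave the raw counts unedited, and tally flags by genome so that poor annotation isn't mistaken for lineage-specific helix loss.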